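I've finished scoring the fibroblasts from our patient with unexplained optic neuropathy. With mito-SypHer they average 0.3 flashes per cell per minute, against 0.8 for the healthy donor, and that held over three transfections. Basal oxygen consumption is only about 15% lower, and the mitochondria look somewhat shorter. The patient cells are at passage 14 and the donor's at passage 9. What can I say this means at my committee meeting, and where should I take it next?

You can say that this patient's line reproducibly flashes about 60% less than one control, suggesting altered mitochondrial function. You can't yet attribute that to the disease, because the transfections repeat one comparison and the passages differ. The 15% respiration difference could be ordinary donor variation.

Next, score blind against at least three age-matched and passage-matched controls. Quantify morphology, resting matrix pH, TMRM signal and maximal respiration, ideally also after growth in galactose to expose mild defects.

Fewer flashes could mean fewer transient depolarisations or failed pH responses to them. Record 20 nM TMRM alongside SypHer, count TMRM drops, and report their frequency and the fraction that flash. This coupling may not hold everywhere, so check that nearly all control drops flash.

OPA1 is the leading candidate, since it links optic neuropathy, shorter mitochondria and failed pH responses. Ask whether genetic testing covered it, including deletions, and the LHON mtDNA variants, and blot for OPA1 isoforms. If a variant emerges, restoring flashes by correcting it would be your strongest evidence.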